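A vessel of protein-producing yeast may idle in slow continuous culture while equipment is freed. If it waits too long, its cells can need more sugar merely to stay alive, and survive less well, once shifted to near-zero growth. Nominal steady state gives no warning of this, and the cause is unknown.

Rat visceral fat likewise brings its past into the dish. Angiotensin II lowers lipoprotein lipase mRNA in tissue taken from fed animals midway through the light period, but appears inactive if the donors were fasted, probably because a signalling protein is then scarce.

In both cases, an unremarkable interval before the test helps to set its result.

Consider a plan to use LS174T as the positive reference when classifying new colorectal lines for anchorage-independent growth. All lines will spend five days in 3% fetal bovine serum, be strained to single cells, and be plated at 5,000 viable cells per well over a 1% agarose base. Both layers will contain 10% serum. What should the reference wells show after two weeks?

The plan standardises the assay but precedes it with restricted feeding, which often lowers performance even after supplies return. The five days in the flask are the yeast's wait or the rat's fast. The reference may therefore look incompetent, and a sound assay be rejected. Giving every line the same wait is not enough here, since all could be handicapped.

Expect few or no LS174T colonies. This otherwise competent line loses nearly all its soft agar growth after five days in 3% serum, and 10% in the gel does not restore it. The mechanism is unknown, and similar behaviour in the new lines is only a suspicion. Prepare each line in both 3% and 10% from seeding onward, harvest identically, and plate in triplicate. Read the full-serum reference first to establish that the assay works, and call no line negative on its low-serum wells alone.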